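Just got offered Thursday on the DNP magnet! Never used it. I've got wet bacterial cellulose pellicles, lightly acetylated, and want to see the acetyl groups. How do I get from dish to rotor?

Rinse the pellicles well to remove residual acetate, cut them finely and blot, keeping them damp so the pores stay open. Soak about 50 mg for an hour in 100 µL of 10 mM AMUPol in 60:30:10 glycerol-d8/D2O/H2O, then repeat with fresh solution, since retained water dilutes the radical.

Press out excess liquid, pack evenly into a 3.2 mm sapphire rotor, and add a PTFE insert and cap. Ask the facility now whether they supply these and the solution.

Run carbon CP near 100 K with microwaves on and off, looking near 21 and 171 ppm at a spinning rate that keeps sidebands clear of both. Glycerol overlaps the cellulose ring signals, so use 90:10 D2O/H2O instead if those matter. Bring an unacetylated control to identify background peaks.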